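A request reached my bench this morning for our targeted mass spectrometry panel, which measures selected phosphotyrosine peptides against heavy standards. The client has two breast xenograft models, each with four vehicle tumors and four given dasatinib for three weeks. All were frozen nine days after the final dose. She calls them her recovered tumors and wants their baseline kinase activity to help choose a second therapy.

Those nine days follow three weeks of repeated dosing, so I cannot accept the label "recovered." Although plasma dasatinib is long gone, its targets can stay underphosphorylated for a week to three weeks. Reporting these values as baseline could make a suppressed pathway look naturally quiet.

My panel needs Src family sites, substrates such as CDCP1 and tensin, and DDR1 and ephrin receptor sites, plus unrelated sites for contrast. After confirming prompt freezing, I will enrich phosphotyrosine peptides and correct each light-to-heavy ratio for loading using the unbound peptides. The panel median will not do, since much of the panel may be down. Then I will take log2(treated / average vehicle) separately for each model, anticipating a joint decline, and check it against protein abundance, tumor size and immune content.

I should warn her that neither renewed growth nor unremarkable transcript data demonstrates recovery. Little is known about when the effect fades or why it lasts. She would need serial harvests with tumor drug assays to settle that.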